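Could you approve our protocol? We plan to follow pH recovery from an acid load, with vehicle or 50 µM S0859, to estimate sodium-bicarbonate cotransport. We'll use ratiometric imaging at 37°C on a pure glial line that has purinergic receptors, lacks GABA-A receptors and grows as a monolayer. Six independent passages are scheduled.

Uneven dye loading would worry most people, but your ratio measurement corrects for it.

Any estimate made by blocking and subtracting can absorb the blocker's other effects. Drugs used to measure autophagy, for instance, can alter reporter counts even in cells incapable of that recycling process. With 50 µM S0859, the concern is that GABA-A responses can vanish within minutes while glutamatergic currents persist, so changes in neural activity need not reflect transport.

That requires GABA-A receptors, and your culture has none, so you can run the protocol as written. Give both groups the same acid load, calibrate the ratios, and compare recovery slopes at matched pH. Report vehicle minus drug as S0859-sensitive recovery, treating each passage as one replicate.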